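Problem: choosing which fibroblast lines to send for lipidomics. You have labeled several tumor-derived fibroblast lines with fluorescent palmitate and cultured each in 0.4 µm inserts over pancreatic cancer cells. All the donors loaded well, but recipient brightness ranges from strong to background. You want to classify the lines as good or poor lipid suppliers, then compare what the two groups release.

Ranking on these intensities could put a generous supplier in the poor group. A line that exports lipid in large vesicles or droplets may look inactive because its carriers cannot cross the pores.

**Remedy.** Rank the lines with unfiltered conditioned medium as well.

1. Culture equal numbers of labeled, washed fibroblasts without dye for about 24 hours.
2. Clear the medium at 300 × g for five minutes, retaining floating lipid, and verify that it is cell-free. Use it fresh, without harder spins.
3. Give recipients about 500 µL per well of a 24-well plate, either unfiltered or 0.4 µm filtered, beside matched inserts.
4. Image at 6 and 24 hours. Calculate each line's fractional loss as 1 − (filtered / unfiltered), using background-subtracted signals.
5. Control for carryover with the last wash, surface binding with confocal stacks, and adsorption by filtering albumin-bound probe.

**Decision.** Call a line poor only if both routes are weak. Where they disagree, submit unfiltered material. Large carriers remain a lightly supported explanation until you isolate and image them.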